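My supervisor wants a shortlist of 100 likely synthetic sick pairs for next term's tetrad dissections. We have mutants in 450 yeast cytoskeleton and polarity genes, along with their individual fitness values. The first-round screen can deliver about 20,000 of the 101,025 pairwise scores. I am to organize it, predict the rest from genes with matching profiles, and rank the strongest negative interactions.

Most candidates will be predictions, so my shortlist depends on matching genes correctly. Randomly chosen pairs would leave two genes roughly 450 × 0.2² = 18 common partners, probably too few for dependable matches.

With four-fifths unmeasured, I'd rather cross 45 randomly selected genes against the entire collection. That buys 45 common partners for 19,215 pairs. I'll use the other 785 on random pairs outside that panel, kept out of the imputation.

This design hasn't helped everywhere, and accuracy may be modest at my coverage. Before ranking anything for dissection, I'll check how well predictions correlate with those 785 scores.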